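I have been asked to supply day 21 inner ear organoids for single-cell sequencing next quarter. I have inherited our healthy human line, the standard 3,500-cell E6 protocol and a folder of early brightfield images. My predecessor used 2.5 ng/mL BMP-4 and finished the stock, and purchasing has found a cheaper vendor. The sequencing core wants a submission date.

I can't promise otic cells at 2.5 ng/mL, since switching vendors reportedly moves the required dose as much as sixteenfold. First I'll run zero plus doublings from 0.625 to 20 ng/mL. On day 3, I'll average outer epithelial thickness over three spots on each of about ten aggregates per dose. Whichever dose lands nearest 36 µm (SD about 6) goes forward. This target has a mixed record elsewhere, so I need to see otic markers, including SOX10 and SIX1, in day 21 vesicles before submitting anything.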